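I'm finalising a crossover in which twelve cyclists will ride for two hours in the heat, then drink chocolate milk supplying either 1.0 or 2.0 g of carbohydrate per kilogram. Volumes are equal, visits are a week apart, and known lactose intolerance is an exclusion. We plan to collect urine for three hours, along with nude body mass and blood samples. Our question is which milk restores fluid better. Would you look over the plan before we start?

Weigh every stool at both visits, and extend recovery to at least four hours. Exercise may impair absorption even in screened riders, and unabsorbed carbohydrate keeps water in the intestine. Your stronger milk could win on urine while losing as much or more by the bowel.

Record stool consistency, score no movement as zero, and phone the next morning about diarrhoea. Equal volumes won't supply equal water, so deduct each milk's solids from its mass. Your outcome becomes:

Net water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Use dried samples for the fraction, or test 0.75–0.90 and declare no winner if the order flips. Show every rider's paired result.

Provide meals low in fermentable carbohydrate the previous day, then log symptoms and breath hydrogen at baseline and half-hourly. An increase beyond 10–20 ppm points to malabsorption without quantifying the water lost. Cross-check with plasma osmolality, plasma volume and body mass, although mass includes unabsorbed drink.

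The evidence is slim, so either milk could still come out ahead.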